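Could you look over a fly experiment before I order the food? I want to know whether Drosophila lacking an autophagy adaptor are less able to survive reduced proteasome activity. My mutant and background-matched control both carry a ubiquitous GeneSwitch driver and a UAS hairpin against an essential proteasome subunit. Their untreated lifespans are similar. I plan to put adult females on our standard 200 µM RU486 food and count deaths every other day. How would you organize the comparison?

The usual approach is to drive the hairpin hard, but with an essential target that can produce a false negative. Autophagy may compensate for a modest proteasome shortage and still be unable to rescue a collapse. Both stocks would then die together even if your adaptor matters. Put your main effort into finding a partial knockdown.

1. Raise the flies without RU486 and begin treatment in young adults to limit developmental effects. Keep age, mating status, temperature, crowding and food changes constant.
2. Before ordering in bulk, pilot the control stock on a wide series, such as 0, 2, 10, 50 and 200 µM, with equal solvent throughout. GeneSwitch can leak, so include flies carrying the driver without the hairpin.
3. Pick a concentration that shortens control lifespan reliably but mildly, aiming initially for 15–20%. Once controls lose around 40%, a real genotype difference may be hidden. These guides come from limited worm evidence and may not transfer exactly, so keep a neighboring concentration as well.
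4. Run both genotypes at both concentrations and on solvent alone, in replicate vials. Give driver-only flies of each genotype the same foods to reveal effects of the drug itself.
5. Measure the target transcript by qRT-PCR. A mutant that eats less could receive less inducer, so you need to see similar depletion in both stocks.
6. Apply a log-rank test to the treated genotypes. For each, also calculate 1 − (mean lifespan with the hairpin / mean lifespan without it) at the same drug dose. A larger loss in the mutant supports greater sensitivity.
7. If the stocks die quickly and in step, cut the RU486 further before dismissing the adaptor. If neither is affected, raise it.

Recalibrate for any second hairpin, because the same drug concentration may silence much more strongly. Save full induction for experiments whose purpose is to abolish the subunit's function.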